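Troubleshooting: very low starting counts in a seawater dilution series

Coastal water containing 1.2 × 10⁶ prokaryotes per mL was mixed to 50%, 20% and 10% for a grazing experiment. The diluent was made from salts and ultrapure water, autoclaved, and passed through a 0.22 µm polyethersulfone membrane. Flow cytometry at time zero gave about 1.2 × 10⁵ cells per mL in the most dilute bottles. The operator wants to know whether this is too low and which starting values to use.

The count is as expected. Starting abundances exceed nominal when the diluent is filtered natural seawater, because about a tenth of coastal prokaryotes, mostly small ones, pass a 0.22 µm membrane. This diluent was made from salts and ultrapure water, so it had no marine community to carry over.

Multiply whole-water abundance by the whole-water fraction as usual. That gives 6.0, 2.4 and 1.2 × 10⁵ cells per mL, and the last matches your reading. Apply no correction, and calculate growth as ln(Nₜ/N₀)/t from each bottle's initial and final counts.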